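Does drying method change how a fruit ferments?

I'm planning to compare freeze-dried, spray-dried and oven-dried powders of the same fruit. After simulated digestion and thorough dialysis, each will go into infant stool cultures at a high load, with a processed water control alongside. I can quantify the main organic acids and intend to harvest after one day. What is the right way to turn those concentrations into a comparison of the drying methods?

Most people subtract the water control at harvest, but that assumes all the cultures began level. With concentrated powder digests they often do not, presumably because acids from the food or its digestion persist through dialysis. Any initial gap stays in the result and could pass for an effect of drying.

Add a sample from every vessel, controls too, straight after inoculation. Spin it cold without waiting and freeze the supernatant. Then work out, acid by acid:

Powder effect = (powder final − powder initial) − (control final − control initial).

Suppose the oven-dried culture went from 5 to 12 mM acetate, the freeze-dried one from 2 to 11 mM, and the control from 1 to 3 mM. Harvest values alone would favor oven drying, at 9 mM above the control against 8. The extra gains are actually 5 and 7 mM, which reverses the order.

These figures are production minus consumption, so describe them as net changes. Give each powder its own measured baseline, and compare the drying methods on the gains.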